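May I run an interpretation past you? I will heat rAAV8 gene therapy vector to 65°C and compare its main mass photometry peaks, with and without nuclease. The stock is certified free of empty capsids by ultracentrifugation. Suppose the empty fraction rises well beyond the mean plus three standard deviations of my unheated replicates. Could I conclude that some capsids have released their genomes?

A hasty reading can mistake surviving empty shells for newly emptied ones. In rAAV8 stocks that already contain empties, their fraction rises when full capsids aggregate or disintegrate, even without ejection.

Your starting material is independently verified as empty-free, so there is no such population to enrich. An empty peak clearly above your control threshold must come from previously full capsids, whatever else heating destroys. You need no internal standard for that conclusion. Compare the main peaks as planned, and report the rise as genome release.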